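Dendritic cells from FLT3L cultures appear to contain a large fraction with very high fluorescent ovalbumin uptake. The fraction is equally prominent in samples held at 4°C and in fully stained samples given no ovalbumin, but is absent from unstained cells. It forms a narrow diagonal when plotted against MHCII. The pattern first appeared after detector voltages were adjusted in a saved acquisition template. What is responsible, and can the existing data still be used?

This is almost certainly MHCII fluorescence spilling into the ovalbumin detector, because the voltages changed while the template kept its old compensation matrix. The signal appears without ovalbumin, so it cannot be uptake or surface binding, and its absence from unstained cells argues against autofluorescence. The narrow diagonal is what you get when two detectors measure the same dye.

The data are probably recoverable, since most digital cytometers store uncompensated values with the matrix alongside.

1. Confirm the source by running cells stained only for MHCII at the altered settings. They should reproduce the diagonal. If they do not, check the other single stains, particularly CD11c or another marker that tracks MHCII.
2. Record a full set of single-colour controls on the same instrument at exactly the voltages used for the affected samples, which are usually in the FCS metadata. Controls should use the same fluorochromes and tandem lots, and be at least as bright as the samples. Use cells fed ovalbumin alone for that channel.
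3. Calculate a new matrix and apply it to the original files. The fully stained sample without ovalbumin should now have similar ovalbumin-channel medians in MHCII-high and MHCII-low cells.
4. Redraw the uptake gate on that sample, then compare 37°C with 4°C within each subset.

If you cannot obtain matching controls, adjust the spillover coefficient using the sample without ovalbumin and apply it uniformly, treating the results as provisional. You will need to repeat the experiment if either signal went off scale, or if the spread remaining after compensation hides real uptake. Discard the percentages already calculated, as they will make the MHCII-high cells look the most endocytic.

Before the next run, set voltages first, recalculate compensation and replace the saved template. If spillover remains large, move MHCII to a dye on a different laser with well-separated emission, such as BV421 alongside Alexa Fluor 647 ovalbumin.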